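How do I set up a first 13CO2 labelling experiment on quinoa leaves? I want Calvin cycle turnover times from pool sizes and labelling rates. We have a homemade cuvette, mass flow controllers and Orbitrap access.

Start with a time course at steady photosynthesis, changing only the isotope. Mix 79% N2, 21% O2 and 420 ppm CO2, humidifying before the CO2 is added, and switch to a matched 99% 13CO2 stream right beside the cuvette. Aim for a residence time under a second, such as 30 mL at 3 L per minute, or you'll mostly measure washout.

Equilibrate attached leaves for 30 minutes at growth light and temperature. Record assimilation beforehand, since ordinary gas analysers barely see 13CO2. Sample separate leaves at 0, 5, 10, 20 and 40 seconds and 1, 3, 10, 20 and 60 minutes, with four replicates after one pilot series. Freeze clamp through a thin film window without shading.

Extract in cold methanol and chloroform, and run HILIC or anion exchange in negative mode at 60,000 resolution or more. Quantify pools in unlabelled samples by standard addition, as quinoa's salts can suppress ionisation, and correct isotopologues for natural abundance.

Check the plateaus, especially sedoheptulose 1,7-bisphosphate (SBP). In some species much of it stays unlabelled, reflecting an inactive pool or a lookalike compound that standards can't reveal. If quinoa's SBP plateaus well below its neighbours, count only the fraction carrying any label at the plateau as active, or you'll overestimate its turnover time.

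Turnover time is active pool size divided by flux. Many of these pools turn over in about a second or less, whereas labelling takes minutes because carbon recycles, so labelling half-times aren't turnover times. Fit fluxes with a nonstationary model such as INCA, allowing for inactive pools. If the fit is poor, fluxes estimated from gas exchange give a good first answer.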